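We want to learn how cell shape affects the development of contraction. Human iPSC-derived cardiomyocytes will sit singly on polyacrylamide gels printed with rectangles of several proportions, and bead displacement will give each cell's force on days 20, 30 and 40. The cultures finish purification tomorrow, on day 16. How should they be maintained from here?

A force trajectory requires a cell that lasts, so endurance should decide the medium. Restoring glucose yields bigger, stronger cells at day 20, but they subsequently weaken and die earlier, especially on stiff gels. Lactate purification medium can sustain them throughout.

It follows that you should skip glucose recovery. Replate around day 17 in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, and renew it every two days through day 40. Results vary among laboratories, so test this reasoning with a glucose-fed set followed equally long.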